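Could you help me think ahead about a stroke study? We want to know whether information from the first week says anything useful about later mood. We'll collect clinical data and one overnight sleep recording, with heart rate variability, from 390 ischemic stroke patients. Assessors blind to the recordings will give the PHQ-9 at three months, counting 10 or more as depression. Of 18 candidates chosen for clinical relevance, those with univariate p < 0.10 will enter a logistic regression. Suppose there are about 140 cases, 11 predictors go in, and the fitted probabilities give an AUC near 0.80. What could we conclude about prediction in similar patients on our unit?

I'll follow the patients through to the final number. Those who die, cannot tolerate the recording or are too aphasic for the PHQ-9 drop out, and atrial fibrillation makes conventional heart rate variability uninterpretable. That limits whom the result describes, but does not undermine it for similarly assessable patients.

Next, mood becomes a questionnaire score. Sleep and fatigue items could let persistent physical symptoms pass as depression. Those two supply at most six of the ten points needed, so they could tip borderline cases but are unlikely to generate the whole signal.

Then the same patients are used to select, fit and evaluate the model, so some chance pattern gets counted as prediction. I should count all 18 candidates, which gives about eight cases each. Erasing the useful signal would take optimism of 0.15 or more, whereas with 140 cases, 250 non-cases and clinically chosen variables I would roughly expect 0.02 to 0.04. Univariate screening may leave a useful predictor behind, but that costs performance without inventing it.

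I would conclude that first-week information usefully predicts a PHQ-9 of 10 or more at three months in similar patients on your unit. I'd expect an AUC of roughly 0.76 to 0.78, with sampling uncertainty of about 0.05 either way. Bootstrap the whole procedure, including screening, to report the corrected figure and shrink the somewhat overconfident probabilities. Whether the sleep recording adds anything requires comparison with a clinical-only model.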